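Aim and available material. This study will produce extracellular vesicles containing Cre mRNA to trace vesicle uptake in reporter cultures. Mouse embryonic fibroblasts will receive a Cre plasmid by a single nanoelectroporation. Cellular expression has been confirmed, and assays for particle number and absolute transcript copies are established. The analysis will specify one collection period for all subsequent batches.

The conventional choice is to harvest at about 24 hours to allow for export, but this assumes a delay that may not exist. Vesicle and cellular mRNA can peak together near 8 hours, before release peaks near 12. Vesicle mRNA can then fade despite continued expression and secretion. Because these timings are unconfirmed in mouse fibroblasts, we will measure them.

Medium will be recovered and renewed every 4 hours over hours 0–32, including from untreated and buffer-porated controls. Small vesicles isolated by size exclusion will provide particle totals (N) and Cre copies (M), the latter from DNase-treated RNA read against synthetic mRNA standards. Early signals will be retained if controls without reverse transcriptase exclude plasmid DNA.

We will report M/N by interval, and cumulative yield (ΣM) and pooled loading (ΣM/ΣN) by endpoint. Collection will begin at poration and end before the intervals that add substantial particles with little Cre mRNA, provisionally at 16 hours. The selected pool must contain full-length transcript and produce Cre activity in recipient cells.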